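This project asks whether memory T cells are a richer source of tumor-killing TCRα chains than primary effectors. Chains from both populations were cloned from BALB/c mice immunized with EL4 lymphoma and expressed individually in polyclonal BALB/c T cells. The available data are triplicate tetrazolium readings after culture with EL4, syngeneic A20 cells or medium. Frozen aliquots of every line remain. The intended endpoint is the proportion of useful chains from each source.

Chains will be classified by killing before the sources are compared. Proliferation against tumor cells can overlook roughly half of the chains that confer killing, and unequal losses between sources would distort the comparison.

Every line will therefore be retested for 72 hours against both EL4 and MHC-matched C57BL/6 splenocytes, with A20 and BALB/c splenocytes as the respective controls. All stimulators will be treated with mitomycin C. Each assay will be run in triplicate, repeated independently and analyzed separately by ANOVA with Tukey's correction. A pass requires an allogeneic response significantly above the line's own backgrounds and the allogeneic responses of untransduced and vector-only cells.

A pass in either assay will qualify a line for 24-hour culture with untreated fluorescent targets at 2:1, followed by propidium iodide staining. Useful chains must kill EL4 significantly above control T cells and spare A20.

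Because the expected loss is poorly established, we will tabulate both screens against killing for each source. We will also test some double negatives for killing before reporting proportions.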